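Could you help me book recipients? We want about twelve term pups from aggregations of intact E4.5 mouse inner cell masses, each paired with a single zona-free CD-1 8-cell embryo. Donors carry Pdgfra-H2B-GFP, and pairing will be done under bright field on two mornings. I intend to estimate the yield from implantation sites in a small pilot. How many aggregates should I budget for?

Any number depends on a step you aren't controlling: which face of an asymmetric graft meets the tissue meant to surround it. An epithelial face left free tends to stay on the outside, probably because the surrounding epithelium cannot crawl over it.

Your donors' primitive endoderm does exactly that, taking the place of trophectoderm. Such embryos implant about as often as good ones but fail before term. Your pilot would count both kinds, overpredict births and leave you short of recipients.

Fix the pairing first, by setting the endoderm against the blastomeres with the epiblast turned away. Use your reporter under a fluorescence stereomicroscope, make the contact in M2 with 300 µg/ml phytohaemagglutinin, and confirm the position after moving each pair to KSOM. Replace the implantation pilot with a 48-hour culture stained for CDX2, looking for unbroken trophectoderm around all donor cells.

With oriented pairs, a little under a third of those transferred may reach term, though the evidence is limited. Budget roughly fifty, and have day-one recipients ready about 24 hours after each session.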